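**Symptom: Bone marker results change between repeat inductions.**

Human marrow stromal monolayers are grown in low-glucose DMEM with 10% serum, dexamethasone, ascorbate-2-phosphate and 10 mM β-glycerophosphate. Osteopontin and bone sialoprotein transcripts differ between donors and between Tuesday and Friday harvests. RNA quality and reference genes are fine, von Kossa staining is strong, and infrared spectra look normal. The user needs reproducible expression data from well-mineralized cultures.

**Likely cause:** These genes respond to free phosphate, which β-glycerophosphate yields unevenly across donors, differentiation stages and feeding cycles.

**Fix:** Swap it for 0.3 M sodium phosphate, pH 7.4, diluted 1:100 to add 3 mM.

**Confirm:** The swap has a mixed record elsewhere, so track phosphate in the medium you remove. Normal spectra cannot exclude precipitation. Wash layers in Tris-buffered saline, extract with 1 M HCl, and run o-cresolphthalein calcium and malachite green phosphate assays. Suspect precipitate when molar Ca:P lies far below 1.63.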